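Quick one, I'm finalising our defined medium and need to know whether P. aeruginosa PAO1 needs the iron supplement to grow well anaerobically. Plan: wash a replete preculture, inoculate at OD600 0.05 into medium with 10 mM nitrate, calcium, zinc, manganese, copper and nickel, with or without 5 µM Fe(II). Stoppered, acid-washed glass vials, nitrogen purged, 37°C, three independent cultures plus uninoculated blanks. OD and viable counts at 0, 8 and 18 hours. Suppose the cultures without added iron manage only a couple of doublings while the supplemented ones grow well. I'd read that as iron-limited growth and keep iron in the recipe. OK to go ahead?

Anaerobic growth on nitrate relies on enzymes rich in haem and iron-sulfur clusters, so a substantial iron demand is expected. A couple of doublings without the supplement would fit that explanation, since washing leaves intracellular stores intact and medium salts contribute traces of iron. Such carryover could conceal a requirement, but would not create the proposed difference.

The supplement might conceivably help by some route other than nutrition. Fe(II) can consume residual oxygen, but 5 µM would remove only roughly 1 µM, and it is negligible as an electron donor beside 10 mM nitrate. Its counterion should be similarly unimportant. Precipitate at this concentration would contribute very little turbidity, and the blanks and viable counts would expose an optical artefact.

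Nitrate supply could cap the yield, but both arms receive the same amount, and good growth with iron would show that it supports more than the unsupplemented cultures achieved. Nitrite might accumulate unequally if iron-starved cells reduce it poorly, although that would itself be a consequence of iron shortage. Likewise, zinc, copper and nickel may be more harmful when iron is scarce, because they compete for metal sites or damage iron-sulfur clusters. That could enlarge the benefit of iron compared with another recipe. However, these metals belong to the medium being finalised, so their influence is properly part of the test. The sampling times cannot fully distinguish slow growth from a lower final yield, but either would count as poor growth for this purpose.

None of these risks is likely to overturn the practical conclusion. Go ahead as planned and, if the cultures separate as described, read the result as iron-limited growth in this medium and keep the supplement. Confidence in that decision is high.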